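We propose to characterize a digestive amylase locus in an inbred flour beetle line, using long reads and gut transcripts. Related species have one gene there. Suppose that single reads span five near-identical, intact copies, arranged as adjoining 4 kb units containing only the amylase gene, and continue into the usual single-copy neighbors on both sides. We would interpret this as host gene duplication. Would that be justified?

With copies this similar, a reviewer has to ask whether the gene multiplied or was carried by something that did. Large integrated DNA viruses can bear convincing host-like genes, introns included, so that five insertions masquerade as five paralogs.

That requires a long shared element around each copy, with room for the virus's other genes. Your entire repeat would be 4 kb, holding one gene, in an array bounded by the expected beetle sequence. There would be no carrier, and the spanning reads would also place all five copies on one haplotype.

The inference is sound. Report five tandem host paralogs and proceed with the transcript analysis as proposed.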